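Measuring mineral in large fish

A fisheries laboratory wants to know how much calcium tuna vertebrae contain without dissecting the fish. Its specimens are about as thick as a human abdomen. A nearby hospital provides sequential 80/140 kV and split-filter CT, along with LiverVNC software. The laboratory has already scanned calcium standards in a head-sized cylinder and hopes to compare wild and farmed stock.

A quick analysis would make the vertebrae look about one fifth poorer in calcium on sequential scans, with the missing mineral still visible in the virtual non-contrast image. Split-filter vertebrae might read the maximum or minimum possible HU. Both faults arise because the software adjusts the supplied ratio for thickness as though the material were iodine, whose ratio is more sensitive to size.

To avoid this, rescan the standards in a cylinder as thick as the fish. For each cylinder and mode, find the slope of low-energy HU versus high-energy HU. Thickness can steepen the sequential slope but flatten the split-filter slope, which is why the direction of a correction's error must be worked out from measurements.

Next, turn the iodine beam-hardening correction off and supply the fish-sized slope. Doing only the latter allows for thickness twice. Match the basis materials to the background and build an enhancement-to-concentration curve under those settings.

After subtraction, every standard should resemble the blank. Always make this check, since the error sizes above have a narrow evidential base.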